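Count the hydrogen bonds in a simulated protein, and you have one score for how realistic your model of atomic forces is. Run it three times, and the scores may sit close together. But a model that wins on hydrogen bonds can lose on overall shape, or on the next protein.

Now think of scanning a tiny hearing centre in the brain. Patients with tinnitus can show larger responses than controls when you draw its border by hand, and no clear excess when an atlas supplies the border. We don't know why. Both times, the statistics are silent about a decision made before they were calculated.

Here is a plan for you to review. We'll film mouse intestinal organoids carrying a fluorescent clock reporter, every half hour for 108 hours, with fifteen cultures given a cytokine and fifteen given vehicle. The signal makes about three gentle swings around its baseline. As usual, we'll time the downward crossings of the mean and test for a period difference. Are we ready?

Ask which decision never gets varied. We have picked one landmark on the wave, and any error it brings will travel through all the cultures together. The downward crossing is our hydrogen-bond score, or our hand-drawn border.

In faint cell-line rhythms, downward crossings can say that a treatment significantly lengthens the period while upward crossings say that it shortens it. Probably the wave is changing shape. The evidence is narrow, so for organoids I can only suspect this, and I can't tell you the sign. But we risk claiming that inflammation slows a clock when it merely stretches the last descent.

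So add this before we start. Fix one window, hours 24 to 96, and detrend every trace alike. Get five periods from each, using a damped cosine, peaks, troughs, upward crossings and downward crossings. Keep them apart, and give each 10,000 label permutations within experiments, with Bonferroni correction. If the signs agree, state the direction and range. If significant effects disagree, write that the direction depended on the method and no consistent change was established.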